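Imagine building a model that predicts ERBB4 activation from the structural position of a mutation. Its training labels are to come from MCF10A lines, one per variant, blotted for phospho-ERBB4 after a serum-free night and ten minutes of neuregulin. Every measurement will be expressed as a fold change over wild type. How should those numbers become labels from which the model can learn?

A reading justifies a negative label only if activating variants would not produce it. Under this protocol, neutral variants give a fold change near one, but so do activating S303F, E452K and L798R. That value therefore means "undetermined", and labelling it negative would teach the model errors.

Resolving it requires conditions where the readings diverge, which eight days in EGF-free medium with 10% serum provides. Because signal also depends on receptor quantity, reblot both phosphorylated and total ERBB4 at that point. Divide each variant's phospho/total ratio by wild type's, and add those reproducibly above one to your positive training set.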